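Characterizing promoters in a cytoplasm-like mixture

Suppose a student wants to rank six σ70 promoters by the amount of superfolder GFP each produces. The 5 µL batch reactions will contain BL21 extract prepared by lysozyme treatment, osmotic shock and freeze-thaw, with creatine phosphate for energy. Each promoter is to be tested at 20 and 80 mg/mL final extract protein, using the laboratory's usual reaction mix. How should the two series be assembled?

Double the nucleoside triphosphates (NTPs) in the 80 mg/mL series, to 2.0 mM each of ATP and GTP and 1.34 mM each of CTP and UTP. The NTP optimum climbs with extract concentration, probably because denser extract consumes nucleotides faster. With standard amounts, the concentrated series loses about four fifths of the dilute yield, making the promoters look misleadingly weak. Doubling roughly triples its output, and going to threefold adds nothing. Extra NTPs inhibit dilute reactions, so prepare two mixes: standard for 20 mg/mL and doubled for 80 mg/mL.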